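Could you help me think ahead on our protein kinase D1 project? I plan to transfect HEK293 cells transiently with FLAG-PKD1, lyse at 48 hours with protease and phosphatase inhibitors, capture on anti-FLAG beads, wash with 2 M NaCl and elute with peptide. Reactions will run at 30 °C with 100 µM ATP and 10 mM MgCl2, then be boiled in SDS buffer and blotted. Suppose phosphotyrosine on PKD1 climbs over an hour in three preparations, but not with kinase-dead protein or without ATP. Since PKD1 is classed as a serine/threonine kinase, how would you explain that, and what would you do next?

Let's start with what the controls tell us. The signal needs ATP and a working PKD1 active site, and it grows after purification, so we are watching catalysis in the tube. The serine/threonine label describes a preference, and kinases such as GSK3 and the DYRKs also phosphorylate their own tyrosines.

Could we have carried along a host tyrosine kinase? It would have to survive 2 M salt and peptide elution, yet fail to act on kinase-dead PKD1. A partner that binds only active PKD1, or is switched on by it, could do that, but this takes several extra assumptions. Could the antibody be seeing accumulating phosphoserine? Good phosphotyrosine antibodies discriminate strongly, so that is also unlikely and is easy to check.

Our best explanation is that PKD1 has intrinsic tyrosine autophosphorylation activity, which need not extend to other substrates. Next we would map the site by mass spectrometry, looking especially at the activation segment, and confirm it with a tyrosine-to-phenylalanine mutant that retains serine kinase activity. We would check that a tyrosine-specific phosphatase erases the signal and that a PKD inhibitor prevents it while a Src/Abl inhibitor does not. Finally, mixing active enzyme with distinguishably tagged kinase-dead protein would test cis versus trans phosphorylation.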